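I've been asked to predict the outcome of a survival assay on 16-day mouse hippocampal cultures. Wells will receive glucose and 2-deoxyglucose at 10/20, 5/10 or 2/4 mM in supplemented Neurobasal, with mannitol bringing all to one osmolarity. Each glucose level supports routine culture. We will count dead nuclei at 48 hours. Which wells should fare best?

The obvious worry is osmotic stress from 30 mM sugar, but the mannitol evens that out.

What stops me is that these supplies were judged sufficient with no adversary present. Differences that are invisible in comfort can become decisive under a second stress. I remember that an antifungal can look inert against *Cryptococcus* in air and work in tissue-level carbon dioxide, possibly through membrane changes.

My second stress is the inhibitor. If I treat the glucose levels as interchangeable, I'll underestimate the harm at the low end and nominate 2/4 mM as gentlest.

Analogy alone can't rank the wells, since the inhibitor falls too. But the known trend in these neurons is that, at 1:2, less glucose means more death. Perhaps the remaining flux drops below what survival needs. The evidence is thin, so I'll predict only the order: 10/20 mM near control, 5/10 worse and 2/4 worst.

I'll add inhibitor-free wells at every glucose level and compare each mixture with its own control across preparations. For later work I'll propose 10/20 mM, once survival holds past 48 hours.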